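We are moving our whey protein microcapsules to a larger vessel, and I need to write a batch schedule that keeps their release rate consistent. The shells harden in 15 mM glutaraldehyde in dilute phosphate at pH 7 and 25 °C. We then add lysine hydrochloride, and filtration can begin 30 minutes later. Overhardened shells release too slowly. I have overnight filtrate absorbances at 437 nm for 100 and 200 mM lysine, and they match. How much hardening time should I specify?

Most people would take 200 mM for safety and count hardening as finished the moment it goes in. However, shells keep hardening during the quench, and that dose may prolong it. Lysine hydrochloride adds chloride mole for mole, and salt can slow its reaction with glutaraldehyde. In conditions like yours, color tends to appear fastest near 50 mM and can be slower at 200 mM than at 20 mM. Your overnight values show only that both doses finish in the same place. Settle the quench speed first, then write the schedule.

1. Bring the lysine stock to pH 7. In capsule-free process liquid at 25 °C, set up replicates at 20, 50, 100, 150 and 200 mM, and verify that the pH stays put.
2. Add a set with 50 mM lysine hydrochloride and 150 mM NaCl. If it falls back toward the 200 mM trace, salt is part of the cause. Switching to free base and titrating with hydrochloric acid would only restore the chloride.
3. Log absorbance at 437 nm, minus baseline, every five minutes through the first half hour, then at one and 24 hours. Keep the samples clear, because particles scatter light.
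4. Call the final absorbance on which the high doses agree A∞, and compute X(t) = A(t)/A∞ for every sample. Using each sample's own endpoint would flatter low doses that never finish.
5. Select the dose with the largest X at 30 minutes. Even a good dose may leave a quarter or more unconverted, so filter and wash promptly.
6. With that quench fixed, vary the hardening time and specify the one that gives your target release rate. Confirm that the shells stop changing after washing.

Treat 50 mM as a thinly supported starting point, since background salt or diffusion through the shells could move it. Because your timing is critical and color misses some adducts, also assay residual aldehyde, and follow that result if the two conflict.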